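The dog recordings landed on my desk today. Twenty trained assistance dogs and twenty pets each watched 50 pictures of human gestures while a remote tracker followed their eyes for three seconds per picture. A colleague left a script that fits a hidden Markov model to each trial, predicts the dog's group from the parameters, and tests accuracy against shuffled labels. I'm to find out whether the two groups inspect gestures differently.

One run of that script won't settle it. Different random starting values give different fits, and pooling 50 pictures needn't cancel that out. The shuffling happens after fitting, so it's blind to a lucky start.

I'll fix ten seeds in advance and redo everything under each, shuffling labels between whole dogs. Shuffled accuracy well above 50% will send me looking for leakage. Every seed's accuracies, chance level and p-value go in the report, and mixed significance gets labelled fragile. I don't know how sensitive canine scanpaths are to initialization, but these reruns will show me for ours.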